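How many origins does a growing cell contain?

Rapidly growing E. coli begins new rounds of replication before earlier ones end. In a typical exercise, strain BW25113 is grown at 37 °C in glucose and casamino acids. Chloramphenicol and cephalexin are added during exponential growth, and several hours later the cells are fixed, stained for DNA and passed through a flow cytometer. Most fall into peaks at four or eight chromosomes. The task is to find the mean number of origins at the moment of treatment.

The choice of chloramphenicol is the detail that matters. Final chromosomes equal initial origins only if initiation and division stop promptly and all forks finish. Chloramphenicol and rifampicin both prevent synthesis of the initiator DnaA, yet initiation persists longer in chloramphenicol despite its rapid block of translation. A likely but unproven reason is that transcription near the origin continues and assists firing.

A cell with four origins can thus finish with eight chromosomes, landing in a perfectly sharp peak. The mean may be about a quarter too high, and longer incubation will not lower it. Make the measurement as follows.

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together to exponentially growing cells.
2. Incubate for about four hours. Under unfamiliar conditions, take successive samples until the histogram stops changing.
3. Fix, stain and measure the cells, looking for discrete peaks. If completion is doubtful, confirm by qPCR that the origin-to-terminus ratio approaches one. Neither check demonstrates prompt arrest.
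4. Calculate Σ n·f(n), where f(n) is the fraction of cells with n chromosomes.
5. To assess the earlier treatment, give a second portion of the same culture chloramphenicol (200 µg/ml) with cephalexin. Divide its mean by the rifampicin mean and look for movement into higher peaks. Laboratories have had mixed results, so this local check matters more than any quoted percentage.

If only the original histogram is available, report chromosomes per cell after chloramphenicol runout. Provided division was blocked and replication finished, this is an upper bound on origins.

Rifampicin itself has not been shown to act instantly. With hyperactive or strongly overproduced DnaA, it may permit further initiation or give unresolved peaks, and such histograms should not be read as origin counts. Origin-to-terminus ratios from untreated cells then offer a measure of replication, though not of origins per cell.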